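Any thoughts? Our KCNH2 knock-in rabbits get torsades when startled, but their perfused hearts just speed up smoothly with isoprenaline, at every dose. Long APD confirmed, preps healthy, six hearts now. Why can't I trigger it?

My best bet is that bath isoprenaline is the wrong stimulus. Startle releases noradrenaline abruptly and unevenly from nerves, boosting calcium current before IKs catches up and increasing dispersion of repolarisation. Perfused isoprenaline arrives gradually and uniformly, and the resulting tachycardia shortens APD and suppresses early afterdepolarisations (EADs). It also misses the alpha-adrenergic component and co-transmitters. Sympathetic neurons express KCNH2 too, so your variant may make the nerves themselves hyperactive, though that is uncertain in rabbits.

Next likeliest is that sinus rhythm is protecting the hearts, since LQT2 torsades usually follows a pause. Your perfusate may also be too forgiving, as standard Krebs contains nearly 6 mM potassium once you count the phosphate salt.

You can test abruptness, rate and perfusate in one heart. Ablate the AV node, pace the ventricle at a cycle length of 1 to 2 seconds, escape rhythm permitting, and inject a bolus just above the cannula, aiming for roughly 100 nM isoprenaline or 1 µM noradrenaline. Watch the first minute closely. After washout, repeat with short-long-short pacing sequences, then with potassium at about 3 mM and magnesium at 0.5 mM. The step that brings out EADs tells you what was missing. Hold 37°C, have a defibrillator ready, and run wild-type littermates identically, because enough provocation makes normal hearts arrhythmic too.

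If you get EADs without torsades, or still nothing, move to an innervated Langendorff preparation and stimulate the sympathetic outflow or left stellate ganglion in sudden trains, starting around 5 to 10 Hz for 10 to 30 seconds. That is the closest match to startle. A tyramine bolus is an easier intermediate, since it releases noradrenaline from the terminals still in your isolated hearts. It bypasses nerve firing, though, so a negative result doesn't exclude a neuronal trigger. To check for hyperactivity, compare firing in mutant and wild-type stellate neurons.

Before using another animal, look at the beats preceding torsades on any ECGs you have from the rabbits, and copy that sequence with your stimulator. Start with adult females if you can, as they tend to be more susceptible.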